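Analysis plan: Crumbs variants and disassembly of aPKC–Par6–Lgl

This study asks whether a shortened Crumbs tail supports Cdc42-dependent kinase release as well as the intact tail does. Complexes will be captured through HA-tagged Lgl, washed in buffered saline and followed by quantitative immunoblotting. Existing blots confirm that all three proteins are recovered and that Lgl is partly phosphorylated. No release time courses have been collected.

The primary comparison will use beads preloaded with 10 µM ADP in 10 mM MgCl₂, with no later nucleotide-free wash. Isolation can remove bound ADP, allowing ATP to bypass regulated exchange and making both tails look unnecessary. Loading time will be set where further incubation no longer lowers ATP-only release. Unloaded beads will run alongside.

Conditions will comprise buffer, 100 µM ATP, and Cdc42 and each tail, singly and paired, with and without ATP. Loaded reactions receiving ATP will share one ADP:ATP ratio. Sampling will span zero to 15 minutes at 16 °C.

Kinase signal, normalized to Lgl and time zero, will be fitted to F(t) = P + (1 − P)exp(−kt). We will compare the rate constant k and resistant fraction P between tails. Rapid basal release from unloaded beads will prompt a search for missing partners only if loading fails to reduce it.

Conclusions will concern ATP-dependent disassembly of the ADP-loaded complex. Evidence for accelerated exchange is indirect, and claiming it would require measuring ADP dissociation.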